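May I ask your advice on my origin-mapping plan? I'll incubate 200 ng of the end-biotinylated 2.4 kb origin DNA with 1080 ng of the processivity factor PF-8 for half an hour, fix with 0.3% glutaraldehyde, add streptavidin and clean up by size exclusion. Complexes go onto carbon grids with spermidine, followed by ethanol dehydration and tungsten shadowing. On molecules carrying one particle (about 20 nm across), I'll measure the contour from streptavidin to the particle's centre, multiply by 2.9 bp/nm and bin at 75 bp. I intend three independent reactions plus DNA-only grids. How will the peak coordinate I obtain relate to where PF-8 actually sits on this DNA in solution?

I'll start with the ruler. At 2.9 bp/nm, the DNA should measure about 830 nm, as expected for B-form DNA. Spermidine mounting and dehydration can alter that slightly, but an error of 3% would move a central site by only about 35 bp, and your DNA-only grids will calibrate it.

My main question is whether PF-8 hides extra DNA inside the particle. A 20 nm particle covers about 60 bp of straight DNA, which measuring to its centre already accounts for. A full turn around its outside would hold roughly 180 bp, placing the apparent centre about 60 bp too close to the streptavidin. Even that is only about one bin, and I have no particular reason to expect wrapping from a processivity factor, which normally sits on or around the duplex. A serious displacement would need multiple turns or a loop. With only one particle per molecule, errors also cannot accumulate from upstream complexes. Adding both arms through the particle and comparing with naked DNA would reveal substantial shortening.

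Could the protein slide during mounting? Glutaraldehyde fixation precedes cleanup and drying, and any residual random sliding would mainly broaden the peak rather than create a new one.

I expect the peak to reflect PF-8's preferred position in solution under your binding conditions, measured from the biotinylated end, to within roughly one 75 bp bin. Report it as the centre of a binding region, since this resolution won't identify the exact bases contacted.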